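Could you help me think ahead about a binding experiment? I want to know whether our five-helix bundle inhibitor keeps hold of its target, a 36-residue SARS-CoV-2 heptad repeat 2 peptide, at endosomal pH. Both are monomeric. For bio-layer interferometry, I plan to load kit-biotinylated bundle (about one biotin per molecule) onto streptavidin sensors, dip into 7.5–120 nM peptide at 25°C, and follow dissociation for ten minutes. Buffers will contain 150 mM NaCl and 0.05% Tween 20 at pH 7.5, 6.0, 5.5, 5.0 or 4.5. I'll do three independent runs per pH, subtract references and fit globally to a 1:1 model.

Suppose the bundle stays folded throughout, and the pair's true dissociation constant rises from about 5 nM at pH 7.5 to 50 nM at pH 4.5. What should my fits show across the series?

Let's start with how much of each binding curve we cover. Equilibrium occupancy is concentration divided by concentration plus KD. At 5 nM, our 7.5–120 nM series spans 60% to 96% occupancy, and at 50 nM it spans 13% to 71%. The neutral series sits above KD, but a global kinetic fit gets its information from rates, so that is workable.

Will we see enough dissociation in ten minutes? If we take a rough on-rate of 100,000 per molar per second, the off-rates are 0.0005 and 0.005 per second. We would lose about 26% and 95% of the signal, both measurable. Association would have to be around five to ten times slower before the neutral decay became hard to distinguish from drift.

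Next we consider signal size. The peptide is only about 4 kDa, but that is roughly a sixth of the bundle's mass, so reasonable loading should give on the order of a tenth of a nanometre or more. That is modest but above normal referenced noise. With about one biotin per bundle, any molecules blocked by labelling should mainly reduce the amplitude, and monomeric partners give us no avidity.

Could acid make the sensor itself mislead us? Biotin stays bound to streptavidin at pH 4.5. The acidic peptide may become stickier as it loses charge, but nanomolar concentrations, salt and Tween should keep that small. We can equilibrate and reference the sensors in each matching buffer to remove baseline shifts.

We should therefore recover the real trend: good 1:1 fits, with KD rising from about 5 nM at pH 7.5 to about 50 nM at pH 4.5. The intermediate values needn't be evenly spaced, and may change most at the acidic end as carboxylates protonate. Faster dissociation is the likeliest cause, though slower association could contribute. The bundle still binds at endosomal pH, about tenfold more weakly at the lowest value.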